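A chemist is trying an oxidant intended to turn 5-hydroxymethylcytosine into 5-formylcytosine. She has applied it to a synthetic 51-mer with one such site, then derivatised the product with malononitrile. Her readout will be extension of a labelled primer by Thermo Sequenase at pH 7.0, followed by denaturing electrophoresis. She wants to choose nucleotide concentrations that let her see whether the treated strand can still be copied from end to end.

The telling detail is the neutral pH, at which G competes with A opposite the adduct, despite its reputation for reading as T. Chains receiving A tend to pause, leaving bands she might mistake for oxidative damage.

Each insertion rate is an efficiency, k, multiplied by a nucleotide concentration. Both routes consume the same primer end, so the share receiving A is

f = kA[dATP]/(kA[dATP] + kG[dGTP]).

For the related KlenTaq enzyme, kA/kG is about 1.7. Writing r for [dATP]/[dGTP] gives

f ≈ 1.7r/(1.7r + 1).

The intuitive choice of excess dATP, say r = 4, sends nearly nine chains in ten down the pause-prone route. Equal concentrations send about six, and r = 1/4 sends about three.

She should therefore use 37.5 µM dATP with 150 µM dGTP, keep dCTP and dTTP at 75 µM apiece, and allow two hours at 60 °C.

The constant is borrowed, and f estimates insertion rather than stalling. She can check by lowering r and comparing truncated with full-length product, stopping before dATP shortage introduces fresh bands.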